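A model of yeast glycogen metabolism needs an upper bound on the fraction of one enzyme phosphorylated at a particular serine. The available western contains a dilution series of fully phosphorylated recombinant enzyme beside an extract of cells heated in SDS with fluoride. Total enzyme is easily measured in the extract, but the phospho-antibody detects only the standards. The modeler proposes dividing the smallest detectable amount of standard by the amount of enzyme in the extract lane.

Consider how each band arises. Let T be the amount of enzyme loaded, f its phosphorylated fraction in living cells, and k the signal per unit of phosphoprotein. Let r be the fraction of phospho-signal surviving preparation, relative to total enzyme. The extract then gives S = k × r × f × T.

The smallest detectable standard, L, bypassed extraction and gives k × L. A blank lane therefore implies f < L/(rT).

The proposed bound assumes r = 1. Yet hot SDS extraction can bring r near zero, despite inhibitors, while total enzyme remains detectable. Then f could be anything. Enrichment raises T but cannot repair r.

It follows that we must vary preparation while holding f fixed. Halve one culture, extract one portion in hot SDS, and disrupt the other with glass beads in cold Triton buffer with inhibitors, never heating it. Blot both together and compare S/T. A specific band confined to the bead extract invalidates the proposed bound.

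Such loss is documented only qualitatively, at one site, so test for it. If both lanes stay blank, add phosphorylated standard before lysis as a provisional recovery check before supplying any bound.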